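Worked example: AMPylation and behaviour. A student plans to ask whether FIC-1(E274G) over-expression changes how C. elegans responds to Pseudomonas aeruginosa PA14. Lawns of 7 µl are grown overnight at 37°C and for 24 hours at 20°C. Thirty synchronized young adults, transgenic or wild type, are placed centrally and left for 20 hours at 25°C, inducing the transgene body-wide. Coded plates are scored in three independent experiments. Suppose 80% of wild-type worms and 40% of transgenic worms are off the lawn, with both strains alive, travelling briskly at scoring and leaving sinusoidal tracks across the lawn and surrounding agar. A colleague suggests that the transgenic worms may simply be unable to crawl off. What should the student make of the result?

The colleague's explanation requires a movement defect severe enough to keep a worm on the lawn for most of a day. A 7 µl lawn is roughly half a centimetre across, so a worm in the centre has only a few millimetres to travel. At ordinary crawling speeds that takes a minute or so, and even an animal ten times slower would have many chances to leave in 20 hours. These transgenic worms are moving briskly at scoring, after the full period of induction, and their sinusoidal tracks extend onto the surrounding agar. They are clearly able to crawl off.

The difference therefore reflects where mobile worms spend their time. Coded plates guard against biased scoring, and three independent experiments allow the student to report each pair of percentages and compare the strains with the experiment as the unit of replication.

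The student should conclude that FIC-1(E274G) over-expression reduces avoidance of the PA14 lawn, halving the proportion of worms off it at 20 hours from 80% to 40%.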